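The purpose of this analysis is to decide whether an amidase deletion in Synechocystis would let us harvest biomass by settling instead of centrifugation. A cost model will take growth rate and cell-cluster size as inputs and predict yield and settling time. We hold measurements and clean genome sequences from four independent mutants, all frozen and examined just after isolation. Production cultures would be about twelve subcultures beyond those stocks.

Before fitting the model, we will test whether its inputs survive subculturing. Amidase mutants can grow faster and separate better after only five or so passages, even with no suppressor detected. Our early measurements could therefore promise settling that production cultures will not deliver. Support for this effect is qualitative and from a single unrelated species, so we will apply no assumed correction.

All four isolates and the parent will undergo twelve subcultures, with intermediates frozen. Recorded passage totals will include construction and segregation. Early, intermediate and late stocks will be revived together with minimal regrowth, beginning on plates.

The primary comparison is each isolate against its own descendants. We will analyse growth, colony texture and the complete cluster-size distribution separately, using gently prepared light-microscope samples and giving particular attention to the largest clusters. Late-culture sequencing and complementation will address genetic cause only.

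If traits weaken, the earliest values will estimate the deletion's effect, and production-age values will drive the harvest decision. Both will be reported with passage numbers. Traits that agree across stages may use either set.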